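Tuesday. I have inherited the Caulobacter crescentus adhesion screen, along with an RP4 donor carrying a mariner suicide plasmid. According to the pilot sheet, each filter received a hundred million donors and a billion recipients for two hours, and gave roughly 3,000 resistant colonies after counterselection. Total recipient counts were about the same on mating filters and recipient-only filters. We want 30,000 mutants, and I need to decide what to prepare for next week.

I should set up more filters under the pilot conditions. Dividing 30,000 by 3,000 gives ten, so twelve will leave me some margin.

Does the plasmid need work first? I know that vectors of this kind lack entry exclusion, and that a large surplus of RP4 donors can kill recipients by mating with them over and over. In that situation I would express trbK from the delivered DNA. But my sheet shows one donor for every ten recipients, and viability matches the unmated control. I have neither a donor surplus nor a loss to recover, so I will leave the construct alone.

That makes this mainly a job of pouring plates. I will keep the cell numbers and the two-hour incubation, resuspend each filter separately, and plate promptly with the same selection so that I do not amplify siblings. I will also plate each parent alone to check for background growth. After counting, I can pool and freeze the colonies, then sequence a sample to see how many different insertions I have.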